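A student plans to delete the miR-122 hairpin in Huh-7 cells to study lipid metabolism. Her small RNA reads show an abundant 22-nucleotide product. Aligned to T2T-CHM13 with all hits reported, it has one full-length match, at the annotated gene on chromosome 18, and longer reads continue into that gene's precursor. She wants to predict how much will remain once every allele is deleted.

Mature reads pool all sources, so the surviving fraction equals output from elsewhere divided by total output. A sequence of length L has about 2G/4^L chance matches in G bases, giving 0.4 in humans at 17 nucleotides and 0.0004 at 22. Hidden sources become plausible when short RNAs match ribosomal repeats missing from older assemblies, although evidence there is mixed. Her assembly is complete, her match is unique, and precursor reads support it. The numerator should therefore be zero. She should delete the hairpin as planned and check the loss by routine RT-qPCR.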